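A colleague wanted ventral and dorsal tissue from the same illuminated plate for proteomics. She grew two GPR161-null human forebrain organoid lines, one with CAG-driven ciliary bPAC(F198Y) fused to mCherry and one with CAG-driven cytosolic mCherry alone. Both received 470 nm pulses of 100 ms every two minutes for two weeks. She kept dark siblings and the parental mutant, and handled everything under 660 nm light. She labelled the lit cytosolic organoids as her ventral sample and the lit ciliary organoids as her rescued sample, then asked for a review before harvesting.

Her allocation is sound. An illuminated cytosolic control misleads when it contains a strongly expressed, active cyclase, because weeks of raised cAMP can suppress ventralisation in this mutant even when the enzyme is outside the cilium. Her cytosolic construct is mCherry alone. It produces no cAMP, so the strong promoter and long illumination give no reason to expect rescue. She can proceed with the ordinary workflow.

1. Keep the labels. The mCherry line should resemble the parental mutant, lit or dark. The dark ciliary line should have similar or somewhat fewer ventral cells, and the lit ciliary line should have the fewest. She needs no forskolin pilot or light titration to justify this control.

2. Compare each dark line with the parent. This picks up clonal differences and any residual dark activity of the ciliary enzyme, which F198Y and red-light handling should keep low.

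3. Check tissue health. Her short pulses are a sensible setting, and comparing lit with dark mCherry organoids will reveal any effect of the light itself.

4. Stain siblings from each group. Score NKX2.1 and NKX2.2 separately from PAX6, because a fall in ventral markers need not bring a matching dorsal rise. Include FOXA2 and GSX2 to name the region, since this mutant can form hypothalamus-like tissue under a telencephalic protocol.

5. Quantify the rescue. For each line, subtract the ventral fraction in light from that in darkness. Then subtract the mCherry change from the ciliary change, and report this construct-by-light interaction with a confidence interval, using organoids as replicates and accounting for batch.

6. Harvest as planned once the stains confirm the two identities. Some ventral cells may remain in the rescued sample.

Her report can say that activating a ciliary cyclase is sufficient for whatever rescue she measures. Whether the cAMP must be made in the cilium is a separate question, which her proteomics does not need to answer.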